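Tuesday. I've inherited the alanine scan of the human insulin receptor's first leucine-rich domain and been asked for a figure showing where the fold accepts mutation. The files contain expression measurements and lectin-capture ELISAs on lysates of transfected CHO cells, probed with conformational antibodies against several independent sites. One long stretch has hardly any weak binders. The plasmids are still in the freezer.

I'm tempted to color that stretch tolerant, but I've only seen receptor pulled out of detergent. Left in membranes, many more of these mutants could look misfolded. I can't predict whether that happens here, so I'll retransfect, including all the good binders, and run the panel by flow on fixed, permeabilized cells. I'll hold both datasets to one rule: adequate expression with every antibody under half of wild type, after mock subtraction, means possible misfolding. Only positions retaining binding both ways get the tolerant color. Reproducible disagreements get their own.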